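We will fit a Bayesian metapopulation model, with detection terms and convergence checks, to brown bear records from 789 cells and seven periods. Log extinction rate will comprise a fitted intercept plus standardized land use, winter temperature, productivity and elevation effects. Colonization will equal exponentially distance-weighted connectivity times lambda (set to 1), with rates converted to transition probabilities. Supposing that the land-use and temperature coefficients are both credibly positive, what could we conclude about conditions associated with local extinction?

The steps that look like neutral bookkeeping deserve a look, since each acts on your records before they become coefficients. Standardizing changes the predictors' units without changing their signs. The log link keeps rates positive, and conversion to probabilities preserves their ordering, provided each period's duration is used. None of these should manufacture a positive effect.

Fixing lambda at 1 does more, because it sets the scale of colonization. If that scale is too generous, the model can compensate with extra extinction, since a cell that stays occupied resembles one that empties and refills. However, your extinction intercept is free and can absorb much of a general mismatch. To create both positive slopes, the remaining error would need to be substantial and concentrated in warm, heavily used cells. That is possible, but nothing described points to it, and I would expect absolute rates to be more sensitive than these signs. Refitting with lambda halved and doubled would show how much the magnitudes depend on it.

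The detection terms also do a second job, deciding whether a gap in the records counts as absence. If bears were increasingly overlooked in warm or farmed cells, missed records could resemble extinction. This would require a strong, patterned decline in recording beyond what your detection terms capture. Ordinary patchiness is what those terms are there to handle, so I wouldn't discount the result on that basis.

You could conclude that occupied cells with greater land use and warmer winters had higher local extinction rates, each effect holding with the other predictors fixed and under your colonization model. Exponentiating each coefficient gives the extinction rate ratio per standard deviation, which you can report with its credible interval. These are conditional associations, so they don't by themselves show whether warmth harmed bears directly or accompanied other pressures, such as hunting.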